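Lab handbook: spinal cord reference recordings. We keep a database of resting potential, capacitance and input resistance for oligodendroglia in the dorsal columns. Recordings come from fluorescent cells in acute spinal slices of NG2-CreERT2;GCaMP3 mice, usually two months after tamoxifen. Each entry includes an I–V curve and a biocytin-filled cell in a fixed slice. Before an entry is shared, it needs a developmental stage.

1. Enter linear, CC1+/NG2− cells as "differentiating (putatively premyelinating)," noting selection by live fluorescence. That profile precedes myelination, and GCaMP3 weakens as cells mature, so visible cells tend to be immature even months after tamoxifen.
2. Enter rectifying NG2+/CC1− cells with sodium currents as precursors, since these features precede differentiation.
3. Stain for myelin basic protein (MBP), because CC1 cannot establish myelination. Use 1% Triton and four nights in primary antibody to penetrate the slice.
4. Require stained myelin at the cell's depth before scoring it negative, because poor penetration also leaves branches blank.
5. Follow branches through optical sections about 0.3 µm apart, because projections create false overlap. Ramified, MBP-negative branches confirm the default, whereas continuity with MBP+ sheaths changes the entry to myelinating.
6. Compare patched stages with those in anti-GFP-amplified cord sections. Evidence for dimming is qualitative and comes from cortex, so it needs checking here. Myelinating cells seen only after amplification support a sampling bias.
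7. Collect myelinating reference cells with a reporter verified to remain bright, since other reporters need not share this bias.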